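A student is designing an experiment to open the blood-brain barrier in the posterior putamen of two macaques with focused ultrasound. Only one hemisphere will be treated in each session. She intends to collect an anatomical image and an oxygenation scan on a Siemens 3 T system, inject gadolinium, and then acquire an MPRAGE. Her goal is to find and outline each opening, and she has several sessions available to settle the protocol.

Question 1. What could her protocol overlook, and what should she add?

It could overlook real openings, which can be inconspicuous on post-gadolinium MPRAGE in macaque deep gray matter. She should add T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), on which they can appear as distinct bright foci. Its darkening of flowing blood may be the reason, or it may react more strongly to low tissue concentrations.

Question 2. How should she collect and read the images?

She finishes the anatomical MPRAGE and oxygenation scan first. About 2.5 hours after sonication, she injects 0.2 mL/kg of gadolinium agent, having verified that this volume gives the correct dose for her product. Both post-contrast scans follow on a fixed timetable. SPACE uses TR 700 ms, TE 6.4 ms, 0.5 mm isotropic voxels and a field of view of 128 × 128 × 96 mm.

She registers the images to the anatomy, follows the beam path and outlines enhancement manually. Because slow veins and capillary blood can retain signal, she examines each candidate in three planes and against the opposite hemisphere.

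Question 3. Which sequence should supply her final outlines?

She has to find out on her own scanner. The advantage rests on limited visual comparison, findings differ among labs, and a clearer spot is not necessarily a more accurate outline. Over two to four sessions, she should alternate the order of the scans, keeping resolution equal and duration similar. She then compares target-versus-mirror contrast-to-noise, blinded outlines and false foci in the untreated hemisphere. If the advantage tracks scan order, she repeats the comparison with the same post-injection delay for both.

She should adopt SPACE if it wins in both orders. After a tie or loss, she should keep MPRAGE and use pre-contrast subtraction and vessel masks where needed.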